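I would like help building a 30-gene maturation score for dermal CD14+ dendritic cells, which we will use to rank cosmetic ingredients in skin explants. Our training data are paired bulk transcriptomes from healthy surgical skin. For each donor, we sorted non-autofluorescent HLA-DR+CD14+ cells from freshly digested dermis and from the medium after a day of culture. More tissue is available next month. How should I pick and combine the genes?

The usual first move is to take the fifteen strongest increases and the fifteen strongest decreases. Here that would partly score macrophage content. Your digests contain CD14+CD1c− macrophages, which remain in the dermis, alongside the CD14+CD1c+ dendritic cells that emigrate. Macrophage genes would crowd the decreasing list. With a macrophage RNA fraction f, constant dendritic-specific genes would also show a false rise of roughly 1/(1−f)-fold.

Use next month's tissue to train on CD14+CD1c+ cells from both sources.

1. Test a type IV collagenase for marker preservation, and find out how much skin these scarce cells require.
2. Take viable CD45+HLA-DR+ singlets lacking CD3 and CD19. Reject autofluorescent macrophages and XCR1+ cDC1.
3. Draw CD14 and CD1c boundaries from fluorescence-minus-one controls for each source. Collect double positives, accepting dim CD1c because culture reduces it. CD14−CD1c+ cells are cDC2 and stay out.
4. Sequence the digest's CD14+CD1c− cells too, as a macrophage reference.
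5. Look for high CLEC5A, absent surface DC-SIGN and less Siglec-1 than macrophages on fresh targets. Expect increased CD80 and CD86 on emigrants, though perhaps no surface CD83. Keep lectins and maturation markers out of the gates, since many shift in culture.
6. Test the premise, because the evidence is slim and laboratories disagree. CD14+CD1c− cells should be present in digested spent dermis and rare in the medium. Culture each fresh subset for 24 hours to confirm that the negatives do not acquire CD1c.
7. Choose genes from the donor-paired comparison of double positives, investigating contamination if the decreases match your reference. Calculate the score as the mean standardized log expression of rising genes minus that of falling genes, and validate it on held-out donors.

Apply the score to the same subset when screening. It may still include culture effects and miss genes already induced by digestion. Recheck the phenotype if an ingredient inflames the tissue.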